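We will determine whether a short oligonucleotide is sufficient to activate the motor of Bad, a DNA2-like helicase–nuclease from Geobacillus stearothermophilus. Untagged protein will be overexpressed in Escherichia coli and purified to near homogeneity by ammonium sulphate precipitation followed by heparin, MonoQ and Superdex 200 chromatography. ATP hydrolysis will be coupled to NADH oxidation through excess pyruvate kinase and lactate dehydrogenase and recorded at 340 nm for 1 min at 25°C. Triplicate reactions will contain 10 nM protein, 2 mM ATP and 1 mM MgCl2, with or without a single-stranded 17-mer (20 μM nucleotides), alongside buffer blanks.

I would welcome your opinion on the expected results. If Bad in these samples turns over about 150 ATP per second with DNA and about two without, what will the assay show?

I start by converting turnover into absorbance. With DNA, 10 nM enzyme at 150 per second makes 90 μM ADP per minute, consuming the same amount of NADH. At 6,220 per molar per centimetre, that is 0.56 absorbance units in a 1 cm path. Without DNA, I get 1.2 μM, or about 0.0075 units.

I wonder whether the coupling can keep up, since 2 mM ATP binds most of the magnesium and pyruvate kinase needs some free. However, its capacity would have to fall towards 0.09 units per mL, and a typical excess is roughly a hundred times that. Could Bad digest its activator? The 17-mer is about 1.2 μM, a 120-fold excess over protein, and scarce free magnesium should restrain the nuclease, so substantial depletion within a minute seems unlikely.

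I therefore expect a nearly linear fall of about 0.56 per minute with DNA, given a usual starting NADH concentration of 200 μM or more, and an almost flat trace without it. The basal slope may be close to blank drift, making the roughly 75-fold stimulation less precise than the stimulated rate, but the assay will clearly show that the 17-mer suffices to activate the motor's ATPase.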